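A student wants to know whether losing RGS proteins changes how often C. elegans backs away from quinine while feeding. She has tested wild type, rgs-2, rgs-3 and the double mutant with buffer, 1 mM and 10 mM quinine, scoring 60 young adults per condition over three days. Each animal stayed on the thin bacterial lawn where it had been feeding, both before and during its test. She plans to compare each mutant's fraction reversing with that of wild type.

**1. When can a single testing time misrepresent these mutants?**

It can do so when animals wait off food. Deprivation is thought to dampen excessive signaling in the ASH neurons, turning poor avoidance into hypersensitivity. Expect that change at roughly 30 minutes in single mutants and 45 to 60 in the double, although the evidence for these timings is limited. One shared wait can catch strains on opposite sides of the change, so such experiments need a series lasting at least an hour, with wild type at every point.

**2. Does her question require that series?**

No. Her animals never left their food, so the strains cannot be at different stages of deprivation. Feeding is also the state she wants to describe.

**3. How should she analyze the counts?**

She should proceed as planned. After checking that buffer responses are low and similar, she subtracts the wild-type fraction from each mutant fraction at each dose, calculates confidence intervals and checks agreement across days. She reports the differences as quinine avoidance on food.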